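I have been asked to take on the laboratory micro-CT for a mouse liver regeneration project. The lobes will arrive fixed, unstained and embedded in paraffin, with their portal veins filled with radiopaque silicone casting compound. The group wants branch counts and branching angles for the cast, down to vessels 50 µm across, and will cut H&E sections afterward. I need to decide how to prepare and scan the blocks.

My first thought is whether liver in wax will give enough contrast. That becomes a problem when the target is the tissue itself, because an unoptimized paraffin scan shows only coarse architecture. To the eye, fixed, freeze-dried liver shows more, including sinusoids and some nuclei. Experience varies between labs, and careful paraffin scans can reach nuclei too, so for that job I would check an optimized paraffin pilot against a section before drying anything.

Here, though, every measurement comes from the cast. The compound absorbs X-rays much more strongly than either wax or liver, so the branches will stand out even if the tissue around them looks blank. Drying would add work and shrink the tissue around the tree whose angles I need. The usual procedure fits.

1. I will trim away spare wax and mount each block firmly, keeping the whole lobe in the field of view.
2. I will use voxels of about 10 µm, which puts five across the smallest vessel of interest.
3. On the first block, I will choose a voltage and filter that give adequate transmission through the thickest branch, then hold those settings for the series.
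4. I will reconstruct each scan and inspect it for movement, rings and streaks.
5. I will threshold the cast using one rule for all lobes and overlay the result on the slices. Bubbles and incomplete filling need flagging, since they can look like missing branches.
6. I will reduce the cast to centerlines, remove spurious spurs, apply the 50 µm cutoff, and extract counts and angles for each animal.
7. I will return the blocks for H&E.

None of these steps requires seeing a liver cell. I will leave the lobes in paraffin and book the scanner.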